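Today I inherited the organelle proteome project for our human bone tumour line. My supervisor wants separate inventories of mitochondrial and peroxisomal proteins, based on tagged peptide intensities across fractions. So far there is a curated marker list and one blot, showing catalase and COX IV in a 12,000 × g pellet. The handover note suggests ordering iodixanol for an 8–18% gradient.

A rushed reading of that blot would rule out pelleting, and I could spend about four times the cells on a gradient that blurs my two inventories. One shared pellet says little about distributions over many spins. Equilibrium banding depends on density, whereas pelleting speed also depends on diameter squared, which probably explains why fine steps can separate this pair better.

I'll homogenise gently in isotonic sucrose, omit detergent, and pre-clear at 200 × g. Nine progressively harder spins, reaching roughly 120,000 × g, plus the final supernatant will fill one ten-plex per replicate. After scaling profiles to unit sum, I'll calculate mean between-set Euclidean distance over mean within-set distance for each marker set in a pair. Pairs scoring near one get merged before classification. My likeliest casualties are peroxisome/endoplasmic reticulum, reticulum/plasma membrane and lysosome/mitochondrion.

This preference rests on one cell line, and other labs' experience is mixed. Liver peroxisomes from mice separate nicely, on the dense side, when pelleting precedes heavier iodixanol. I'll therefore probe a trial series with both antibodies first.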